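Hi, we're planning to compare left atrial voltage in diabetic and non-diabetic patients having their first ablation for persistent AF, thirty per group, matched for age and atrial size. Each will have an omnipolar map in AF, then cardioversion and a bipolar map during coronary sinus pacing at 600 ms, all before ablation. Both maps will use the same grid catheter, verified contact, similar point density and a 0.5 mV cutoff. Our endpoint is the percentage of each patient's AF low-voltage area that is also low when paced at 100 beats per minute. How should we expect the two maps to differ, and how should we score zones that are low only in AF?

During AF, short cycles, wavefront collision and incomplete recovery reduce electrogram amplitude, so at the same 0.5 mV cutoff I expect more low-voltage area than during pacing. Omnipolar processing works the other way, recovering amplitude that a poorly aligned bipole misses. Rhythm will probably dominate, leaving a smaller paced low-voltage area lying mostly within the AF one, with a few patches low only when paced.

Poor contact, uneven sampling and ablation injury could create disagreement, but verified contact, similar density and mapping before ablation largely dispose of those. Rhythm and processing change together, so I cannot attribute disagreement to rhythm alone. However, both groups undergo the same comparison, and the endpoint requires no such attribution.

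The likeliest way to be misled is to treat zones that recover during pacing as healthy. Diseased tissue can conduct adequately at 600 ms from one direction and fail at faster rates, and diabetic remodelling could plausibly behave that way. Lower overlap in diabetes might then be read as more artefact when it reflects more rate-dependent disease. Separating those would need faster pacing or extrastimuli. But the endpoint is explicitly overlap at 100 beats per minute, which is exactly what 600 ms pacing measures, so this limits the interpretation without requiring another map.

The percentage also depends on its denominator. An overlap of 5 cm² gives 50% if the AF low-voltage area is 10 cm² and 25% if it is 20 cm². Very small denominators would make it unstable, although I expect few in persistent AF at this cutoff.

I would go ahead as designed, scoring zones low only in AF as discordant, included in the denominator and excluded from the numerator, and reporting the absolute areas beside each percentage. The remaining risk is mainly overinterpretation, so I would call them "low in AF, preserved at 600 ms" without classifying them as either scar or normal tissue.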